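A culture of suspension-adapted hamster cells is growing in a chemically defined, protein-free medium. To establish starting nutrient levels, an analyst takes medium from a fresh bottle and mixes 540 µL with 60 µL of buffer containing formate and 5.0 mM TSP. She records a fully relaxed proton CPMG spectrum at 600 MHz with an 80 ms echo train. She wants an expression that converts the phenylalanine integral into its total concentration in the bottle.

Start from the origin of a peak. After full relaxation, its area is A = k × n × C × f, where k is the instrument response, n counts contributing protons, C is the concentration in the tube, and f is the fraction surviving the echo train. Dividing by the same expression for the reference cancels k:

C = C_ref × (A/A_ref) × (n_ref/n) × (f_ref/f).

Only the last ratio needs thought. In plasma, fast exchange with protein shortens a metabolite's T₂, lowering f while widening its line. There, one estimates the missing factor from the width in excess of a protein-free standard, after using formate to remove shimming differences.

This bottle, however, holds protein-free medium. Phenylalanine and TSP both tumble freely and relax slowly compared with 80 ms, so f_ref/f is close to one. No binding loss exists for a linewidth factor to restore, and ordinary integration applies.

TSP has nine protons and is 0.50 mM in the tube. Integrating all five aromatic protons of phenylalanine and undoing the dilution gives:

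C_bottle = 0.50 mM × (A/A_TSP) × (9/5) × (600/540).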